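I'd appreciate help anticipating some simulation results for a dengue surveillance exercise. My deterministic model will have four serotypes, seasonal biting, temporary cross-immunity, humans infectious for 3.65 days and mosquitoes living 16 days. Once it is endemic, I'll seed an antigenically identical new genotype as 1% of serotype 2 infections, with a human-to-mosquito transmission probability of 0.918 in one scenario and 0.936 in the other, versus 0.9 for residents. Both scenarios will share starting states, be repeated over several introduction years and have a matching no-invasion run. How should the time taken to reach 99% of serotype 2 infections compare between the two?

Antigenically identical genotypes draw on the same susceptible people and share the same seasons and cross-immunity, so replacement depends on their relative transmission. Your invaders have advantages of 2% and 4% per transmission cycle. Going from 1% to 99% requires a gain of about 9.2 in log odds, at ln(1.02) or ln(1.04) per cycle, which takes roughly 465 or 235 cycles.

Would placing the advantage in infectious period change this? The same proportional increases would give the same reproductive advantages and barely alter the generation time, so the comparison would hold.

Expect the 0.936 genotype to reach 99% in about half the time taken by the 0.918 genotype. With a cycle of around 20 days, rough estimates are 13 and 25 years, and both will be longer if you include incubation delays. Seasonality and introduction year will shift the exact crossing dates, but the approximately twofold difference should persist.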